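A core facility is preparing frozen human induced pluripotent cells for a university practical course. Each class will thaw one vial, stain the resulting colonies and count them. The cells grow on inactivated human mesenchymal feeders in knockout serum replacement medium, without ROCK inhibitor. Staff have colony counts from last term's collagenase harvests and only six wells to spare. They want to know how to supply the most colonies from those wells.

The usual approach is to freeze clumps because isolated cells survive poorly, but this ignores how many potential colony founders each well supplies.

A colony arises when a frozen unit, whether cell or clump, survives, attaches and grows. If a well supplies N units, each succeeding with probability p, its yield is Y = N × p. Dispersing clumps of k cells multiplies N by roughly k. Single cells therefore win whenever p(single) exceeds p(clump)/k. This, together with more even cryoprotectant uptake, plausibly explains why they give more colonies on human mesenchymal feeders without added bFGF. On these feeders, adding bFGF lowers p(single), so the procedure must exclude it.

1. Adapt cultures to these feeders without added bFGF for several passages.
2. Rinse with PBS and add 1 ml of Accutase per well of a six-well plate. Incubate at 37°C until colonies disperse readily, taking nine minutes as an unoptimized starting point.
3. Pipette gently to single cells and add about 4 ml of medium.
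4. Strain, count and spin for five minutes at about 200 × g.
5. Freeze one well per vial by your standard DMSO procedure.
6. Thaw onto fresh mesenchymal feeders, using up to twelve wells, and withhold bFGF throughout recovery.

The evidence is too thin to promise a particular gain, so first freeze matched wells both ways. Thaw each into triplicate wells and count undifferentiated, alkaline phosphatase-positive colonies around day 12. A recovery well receiving fraction f of a harvested well should contain f × Y colonies, so Y = mean count/f.

Check pluripotency markers and karyotype afterward, since dissociation can select abnormal clones. Do not assume the benefit extends to feeder-free culture or to mouse feeders, where bFGF is needed to prevent differentiation.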